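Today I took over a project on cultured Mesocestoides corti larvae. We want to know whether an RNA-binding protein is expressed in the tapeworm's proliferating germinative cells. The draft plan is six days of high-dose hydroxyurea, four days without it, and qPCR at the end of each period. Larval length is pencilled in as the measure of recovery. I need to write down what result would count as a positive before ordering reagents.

My first thought was a dip followed by a rebound, but that assumes proliferation restarts. In juvenile liver fluke, a week at 25 mM can leave EdU-positive nuclei scarce three days after washout, although the body is growing again. A true stem-cell transcript would then be expected to fail a rebound test. The evidence is limited and cannot predict tapeworm behaviour, so I must check, and length will not tell me.

At both time points I will give treated and age-matched untreated larvae the same final 24-hour EdU pulse. Continuous labelling would also mark descendants. I will measure established germinative-cell markers beside the candidate and divide every readout by its matched control.

If EdU and the markers stay low, a positive is a candidate that stays low too. Rebounding alone would suggest general growth or relief from drug stress. If labelling returns, the candidate should return with it. To make rebound a requirement, I would first pilot gentler treatments and longer washouts until labelling recovers. In situ co-localisation will then test specificity.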